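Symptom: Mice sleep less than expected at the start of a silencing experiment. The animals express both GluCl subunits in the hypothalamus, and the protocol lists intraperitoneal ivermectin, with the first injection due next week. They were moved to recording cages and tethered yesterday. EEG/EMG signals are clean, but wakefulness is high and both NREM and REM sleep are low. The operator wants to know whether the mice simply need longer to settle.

Action: Treat this as incomplete habituation. Ivermectin itself can produce the same pattern in mice given 10 mg/kg intraperitoneally, even without a working channel. These animals have not yet received any, so neither the drug nor drug-induced silencing can explain their wakefulness.

New cages and cables commonly disturb sleep. Check that the tethers move freely, keep lighting and temperature steady, and allow several more days. Once daily sleep totals are stable, record a fresh 24-hour baseline and use it in place of the first recording.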